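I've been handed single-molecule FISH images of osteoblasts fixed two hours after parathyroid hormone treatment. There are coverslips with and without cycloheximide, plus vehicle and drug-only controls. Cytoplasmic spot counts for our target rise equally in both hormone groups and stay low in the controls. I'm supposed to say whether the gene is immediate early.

Each spot is an RNA that survived until fixation, whenever it was made. Equal counts could therefore conceal a suppressed start followed by catch-up, perhaps because cycloheximide prevents feedback repression. Low drug-only counts don't exclude that, so I can't classify yet.

I'll find when spots first increase and fix all four groups then and later. From mean counts, I'll calculate inhibition as 1 − (combined − vehicle)/(hormone − vehicle). Staying below 20% from onset supports immediate early. An early loss of 20–80% makes it probably second phase, however well the two-hour images match.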